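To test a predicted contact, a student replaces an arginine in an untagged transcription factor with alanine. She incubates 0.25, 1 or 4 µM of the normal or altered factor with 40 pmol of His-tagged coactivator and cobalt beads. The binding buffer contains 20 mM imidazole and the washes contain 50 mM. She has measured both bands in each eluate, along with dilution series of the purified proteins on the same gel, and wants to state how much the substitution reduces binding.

**1. Can the coactivator band serve as her loading control?**

She cannot assume so. Imidazole strips away some coactivator, and bound factor may lessen that loss. Dividing by the band would then erase part of the difference between the factors. The frequency of this behavior is unknown, so she needs independent repeats that include coactivator alone. Division is acceptable if every condition matches that control within random scatter.

**2. What should she calculate by default?**

Holding coactivator input, beads, washing and gel loading steady, she should also run both factors without coactivator at all three concentrations. With bands converted to pmol, bound factor equals recovery with coactivator minus recovery without it. Her answer at each concentration is bound altered factor divided by bound normal factor. This is a semiquantitative comparison and does not give an affinity.

**3. What if the coactivator band strengthens only as normal factor increases?**

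That pattern itself supports binding and deserves a separate plot. She should manage handling noise through replication, then verify the defect by capturing the factor on its DNA site.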